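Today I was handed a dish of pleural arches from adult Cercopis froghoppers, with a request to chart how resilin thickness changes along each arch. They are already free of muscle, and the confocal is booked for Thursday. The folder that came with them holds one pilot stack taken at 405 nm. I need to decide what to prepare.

Ordinarily I would measure across the blue autofluorescence, but chitinous cuticle shines blue at 405 nm too, so my line could run straight past the resilin's edge. I need a stain to mark that boundary. On Wednesday I will take wide-field ultraviolet reference pictures, then leave the arches overnight in PBS containing 0.01 mg/ml Acridine Orange and 1% Triton X-100. Thickness will come from the dye, excited at 488 nm and detected at 520–580 nm. The remaining 405 nm signal, detected at 410–465 nm, will show cuticle. The dye isn't specific, so I will check it against my pictures.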